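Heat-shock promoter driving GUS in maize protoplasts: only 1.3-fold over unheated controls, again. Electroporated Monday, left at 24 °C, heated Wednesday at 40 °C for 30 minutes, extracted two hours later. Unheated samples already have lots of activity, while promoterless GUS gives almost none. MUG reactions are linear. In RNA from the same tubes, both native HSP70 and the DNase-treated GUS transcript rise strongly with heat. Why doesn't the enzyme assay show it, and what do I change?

Most likely, GUS made before the heat shock is swamping the new enzyme. Your RNA shows that the promoter responds, but GUS is very stable, so two days of leaky expression, probably boosted by the stress of isolation and electroporation, leaves a large pool. One short pulse adds little to it.

Heat much earlier, comparing about 4 to 6 hours after electroporation with an overnight rest. Also allow longer for translation, since heat temporarily suppresses it and two hours may be too short. Keep 40 °C for 30 minutes, then harvest after 2, 4, 6 and 8 hours at 24 °C, with matched unheated samples. Take a sample just before heating too, so you can compare the activity gained afterwards as well as the ratio.

If an earlier shock lowers the baseline and improves induction, accumulation was the problem. If it stays high, try two- to fourfold less plasmid and gentler handling. If RNA rises but activity barely increases even by 8 hours, suspect poor translation, and check whether the construct retains the heat-shock gene's own 5′ leader, which helps translation during stress. Heated and unheated constitutive GUS controls will help reveal general damage.

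Should the window remain small, use your GUS transcript assay as the readout, or switch to a destabilised luciferase measured after recovery, since firefly luciferase is itself inactivated by heat.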